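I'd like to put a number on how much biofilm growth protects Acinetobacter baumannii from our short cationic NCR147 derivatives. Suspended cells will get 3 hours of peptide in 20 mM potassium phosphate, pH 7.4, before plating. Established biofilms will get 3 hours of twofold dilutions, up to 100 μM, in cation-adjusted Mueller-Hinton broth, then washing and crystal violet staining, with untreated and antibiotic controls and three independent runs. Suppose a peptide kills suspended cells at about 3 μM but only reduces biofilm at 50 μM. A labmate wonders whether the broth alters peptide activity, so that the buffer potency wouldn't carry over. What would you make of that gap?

I wouldn't call that gap biofilm protection yet. It's about 17-fold, but your labmate is right that the broth could account for much of it, possibly all.

I'm thinking about how these peptides reach their target. Short cationic peptides generally start by binding the negatively charged outer membrane and displacing the magnesium and calcium that stabilise it. Your 20 mM phosphate has fairly low ionic strength and no added divalent cations, so it favours that step. Cation-adjusted Mueller-Hinton has roughly 0.5 mM of each ion, considerably more salt, and casein digest components that may bind peptide. Those changes tend to weaken activity, and losses of several-fold to more than tenfold are quite plausible. That's the same direction and about the same size as your gap.

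Would the controls sort it out? I don't think so. Untreated wells give you baseline biomass, and the antibiotic shows that the assay responds, but neither tells you what the peptide does to suspended cells in broth. If it needs 25 μM there, the gap shrinks to about twofold, just one dilution step. If it still kills at 3 μM, the broth isn't the explanation.

The readouts also need to match. Plating measures survivors, while crystal violet stains attached material, including dead cells and matrix. You could kill much of a biofilm in 3 hours and barely change its staining.

So I'd treat suspended cells and biofilms side by side in the same broth for 3 hours, with starting cell numbers as close as practical. Then wash, disperse the biofilms, plate both, and compare the concentrations giving the same kill, say three logs. That ratio is your protection figure. For now, report killing at 3 μM in buffer and biomass reduction at 50 μM in broth as separate findings.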